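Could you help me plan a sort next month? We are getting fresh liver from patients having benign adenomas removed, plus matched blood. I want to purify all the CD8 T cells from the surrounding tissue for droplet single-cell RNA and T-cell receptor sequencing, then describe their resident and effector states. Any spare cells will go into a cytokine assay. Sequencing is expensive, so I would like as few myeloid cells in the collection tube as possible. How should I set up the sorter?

The choice that matters most is to record CD14 without sorting against it. A portion of liver CD8 T cells have CD14 on their surface, apparently donated by myeloid cells. They are rich in residency markers and produce cytokines strongly, so they are just the cells you want. A dump could send roughly one CD8 cell in ten to waste, or nearly one in two from some patients, and no later analysis would restore them.

Start with a trial stain on your own fresh digests, because some labs see far fewer of these cells than others. Write down each donor's age, the dissociation protocol and whether anything was frozen.

Assign CD14 a detector of its own with little spreading from other dyes. Apply Fc block and, if possible, choose an Fc-silenced recombinant clone. Limit the dump to CD19 and CD66b. Swapping in HLA-DR, CD36, TLR2 or TLR4 would lose the same cells.

For purity, rely on lymphocyte scatter and stringent singlet gates, then collect live, CD45-positive, dump-negative, CD3-positive, CD8-positive events. Reject CD4-positive cells but keep CD56-positive ones. View CD14 within that final gate, placing the threshold with a fluorescence-minus-one tube. If you collect the subsets separately, record their original proportions so you can reconstruct the total.

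Before sequencing, make sure the CD14-positive events have the size, CD45 and T-cell receptor staining of ordinary CD8 cells. Imaging cytometry is a good further test for attached monocytes, and blood should have hardly any positives. Do not discard these cells later for lacking CD14 RNA, since borrowed protein requires no transcript.

For each patient, the fresh CD14-positive fraction, f, is what a dump would have lost. In the cytokine assay, with responding proportions p in that subset and q in the rest, report both alongside fp + (1 − f)q. The avoided underestimate is f(p − q). Include unstimulated readings so that constitutive production stays visible.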